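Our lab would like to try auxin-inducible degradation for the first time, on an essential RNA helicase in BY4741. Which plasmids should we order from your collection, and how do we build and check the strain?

I don't have a collection, but Addgene and NBRP Yeast distribute suitable plasmids. Order an integrating ADH1-driven OsTIR1(F74G) construct and a mIAA7 or AID* tagging cassette with an epitope (mAID tends to be leakier). Start with the Kanemaki and Ulrich deposits, and buy adamantyl-auxin or 5-Ph-IAA.

- Integrate one TIR1 copy, for example at HO. BY4741 lacks the homology for ordinary integration within URA3 or LEU2. The moderate ADH1 promoter supplies enough receptor, while the stronger TDH3 (GPD) can increase basal degradation and leave more target after treatment.
- Tag the helicase's C terminus by PCR with 45 to 60 base homology arms, and sequence the junctions.
- Check that growth without ligand matches wild type.
- Add 0.5 µM adamantyl-auxin or 1 µM 5-Ph-IAA and blot at 0, 15, 30, 60 and 120 minutes, including solvent and no-TIR1 controls. Aim for at least 90% depletion within an hour and little growth on ligand plates.

If tagging impairs growth, try the N terminus, keeping the native promoter.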